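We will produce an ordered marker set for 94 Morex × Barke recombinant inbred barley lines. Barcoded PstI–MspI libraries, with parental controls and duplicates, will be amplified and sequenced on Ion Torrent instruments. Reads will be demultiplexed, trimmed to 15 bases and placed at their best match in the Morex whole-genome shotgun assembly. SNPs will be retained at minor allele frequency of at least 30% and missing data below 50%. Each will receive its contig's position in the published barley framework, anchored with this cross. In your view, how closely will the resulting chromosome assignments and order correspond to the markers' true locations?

This method gives each SNP the map position of the contig to which its reads align, so it depends on reads being long enough to identify one locus. There are only about a billion possible 15-base sequences, while barley has roughly five billion bases, about 80% of them repetitive. Even a partial assembly of one to two billion bases offers a few exact chance matches per read across its two strands, and many more with one mismatch.

Most reads therefore cannot be placed uniquely. Worse, a read carrying a Barke allele mismatches its true Morex location and will often match somewhere else perfectly, so best-match placement sends the informative reads to the wrong contig. Reads from unrelated loci will also pile up together and create false SNPs. The frequency and missing-data filters do not test location, and duplicates will repeat the same misplacements. Anchoring errors in the framework are minor by comparison, but even a perfectly anchored contig is no help if the read came from elsewhere.

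The assignments and order will correspond poorly to the true locations. Many real SNPs will be lost, and many retained markers, probably most, will be spurious or misplaced. Keep the full quality-trimmed reads, preferably at least 60–100 bases, require unique alignments with high mapping quality, and check positions against linkage in the 94 lines. Chromosome assignments and broad order should then be reliable.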